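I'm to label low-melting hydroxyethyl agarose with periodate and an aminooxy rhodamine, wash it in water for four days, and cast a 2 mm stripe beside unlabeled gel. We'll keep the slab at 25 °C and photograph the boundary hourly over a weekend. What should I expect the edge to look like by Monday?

Predicting a sharp edge assumes that whatever survives washing is attached. But a matrix can give up loose molecules so slowly that they pass for bound ones. In ordinary agarose, much of the dye can stay mobile after weeks in water, probably held back by the hydrogen-bonded network.

My derivative forms a similar network, so I suspect the edge will blur, and I could mistake that for polymer movement. I can't say how much.

Ordinary agarose is cleared by dissolving it in DMSO (20 mL per 150 mg dry), precipitating with acetone and soaking overnight in 200 mL acetone. I'll try that on a portion, confirming that this derivative precipitates. Then I'll recast it, bleach several 10 µm spots and watch for 500 seconds, extending one run past an hour, alongside water-washed material. I'll expect a stable edge only if the spots stay dark.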